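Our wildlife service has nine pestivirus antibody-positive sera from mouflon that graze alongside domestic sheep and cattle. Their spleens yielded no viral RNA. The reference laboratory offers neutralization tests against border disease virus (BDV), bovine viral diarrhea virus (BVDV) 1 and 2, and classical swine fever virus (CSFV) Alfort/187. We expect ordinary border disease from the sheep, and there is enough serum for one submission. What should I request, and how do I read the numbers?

Ask for two genotype 2 CSFV strains, such as Catalonia01 and Diepholz, before any serum is used. The standard offer covers only genotype 1. In domestic sheep, a CSFV-related ovine pestivirus can induce antibodies that react strongly with genotype 2, moderately with BDV and weakly with genotype 1. The offered panel could therefore falsely confirm your expectation.

Retain the four offered viruses, and add a local BDV and, ideally, that ovine virus. Have everything tested together and diluted to a true endpoint.

For each mouflon, write down the largest titer for each viral species, leaving the genotypes unaveraged. Divide first place by second place, and look for ratios of four or more that agree between animals. Border disease is probable only if BDV beats genotype 2 too. If genotype 2 stands at least fourfold above BDV and BVDV, suspect the ovine virus and contact the veterinary authority, since serology cannot rule out CSFV.

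This advice extrapolates from sparse evidence in domestic sheep. Check it by sequencing any virus later found in fetuses or dead lambs.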